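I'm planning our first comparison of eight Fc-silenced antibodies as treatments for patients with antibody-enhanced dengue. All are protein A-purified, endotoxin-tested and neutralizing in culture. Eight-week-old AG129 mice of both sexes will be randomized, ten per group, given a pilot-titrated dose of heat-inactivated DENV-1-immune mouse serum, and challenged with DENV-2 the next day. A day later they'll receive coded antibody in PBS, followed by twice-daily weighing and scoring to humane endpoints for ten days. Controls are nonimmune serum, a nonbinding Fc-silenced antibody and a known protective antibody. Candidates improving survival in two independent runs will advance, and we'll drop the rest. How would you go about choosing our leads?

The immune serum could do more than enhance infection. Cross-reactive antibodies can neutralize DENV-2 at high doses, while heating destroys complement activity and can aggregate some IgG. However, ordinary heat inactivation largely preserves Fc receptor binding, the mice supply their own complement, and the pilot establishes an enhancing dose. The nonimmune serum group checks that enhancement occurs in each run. Serum antibodies also compete with the candidates for viral epitopes, and winning that competition is probably part of how a silenced antibody works. The serum therefore helps decide which candidates succeed. Does this one present the competition they would face in patients?

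It may not. Mice and humans make different antibody repertoires against dengue, so their sera coat the virion at different sites and with different strengths. A candidate unable to overcome the mouse mixture could still overcome the human one. Neutralization in culture cannot settle this, since no enhancing antibody is present, and the known protective control shows only that one antibody can win. Two runs with mouse serum would share the same bias. Its size is uncertain, but the plan risks permanently discarding a useful treatment.

Make human serum the basis for elimination. Obtain convalescent sera from at least two donors with primary infections other than DENV-2, and pilot each in the mice to find its own enhancing dose. Test all eight candidates against each serum, with nonimmune human serum and both antibody controls. Advance those that reproducibly improve survival, and drop none solely for failing against mouse serum.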